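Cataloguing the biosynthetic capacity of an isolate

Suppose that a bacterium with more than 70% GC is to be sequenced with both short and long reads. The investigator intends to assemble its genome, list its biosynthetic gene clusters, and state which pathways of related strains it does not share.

A cluster list is read from an assembly, and hybrid assemblers such as Unicycler build theirs on short reads, using long reads chiefly to connect the pieces. At this GC content, whole clusters and over a tenth of the genome can be left out despite ample data. Cluster loss is established in Pseudonocardia with older nanopore reads, whereas hybrids at 30–68% GC can be nearly complete. Findings vary among laboratories, so check each strain.

Assemble about 70× of long reads alone in Canu, excluding those under 500 bases or below mean quality 9. Polish older nanopore data with short reads in Pilon. Annotate both assemblies and align their nucleotide sequences, ignoring contaminants and duplicated ends. If the hybrid omits regions with continuous long-read coverage, adopt the long-read assembly plus any read-supported sequence found only in the hybrid. Otherwise retain the hybrid.

Finally, map raw long reads to a relative carrying the cluster. Declare absence only when both assemblies lack it and reads cover its flanks but not the cluster.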